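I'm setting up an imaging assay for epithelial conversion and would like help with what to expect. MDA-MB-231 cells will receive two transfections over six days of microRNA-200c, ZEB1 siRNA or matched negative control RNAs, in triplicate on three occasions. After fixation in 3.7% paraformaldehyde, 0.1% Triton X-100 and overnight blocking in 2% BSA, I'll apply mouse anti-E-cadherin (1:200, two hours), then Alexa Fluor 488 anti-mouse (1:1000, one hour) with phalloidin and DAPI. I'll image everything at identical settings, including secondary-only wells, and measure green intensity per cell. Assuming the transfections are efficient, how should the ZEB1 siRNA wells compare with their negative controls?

The ZEB1 siRNA wells should show clearly higher green intensity per cell than their negative controls, which should be dim and fairly close to the secondary-only wells.

ZEB1 directly represses the E-cadherin gene in MDA-MB-231 cells, and six days of efficient knockdown gives the protein time to accumulate. Expect a mixed response, with some cells becoming more compact and showing E-cadherin at their contacts as well as in the cytoplasm. MicroRNA-200c should act in the same direction, possibly more strongly because it targets both ZEB1 and ZEB2.

If you see some nuclear green, you might suspect cross-reaction of the primary antibody, which secondary-only wells would not reveal. However, that background should be similar in knockdown and control cells stained and imaged identically. It would shrink the fold change somewhat, but to create or erase the difference it would have to change substantially with ZEB1 knockdown, and there is no particular reason to expect that. Your per-cell measurement is suitable, with the three occasions treated as the independent replicates.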